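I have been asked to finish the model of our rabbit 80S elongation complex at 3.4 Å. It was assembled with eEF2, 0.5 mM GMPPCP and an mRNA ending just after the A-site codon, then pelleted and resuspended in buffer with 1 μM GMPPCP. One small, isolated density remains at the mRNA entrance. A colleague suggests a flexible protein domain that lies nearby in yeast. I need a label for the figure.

My first candidate should be GMPPCP. Our short message leaves the entrance empty, and its basic residues and stacking surfaces could hold a free nucleotide, even with another already bound to eEF2.

The final buffer makes that look unlikely, but these ribosomes saw 500 times more during assembly. The real concentration is roughly C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.02, I would have 11 μM. Without an affinity or a release rate, I cannot exclude binding.

I will compare the density with an ordered nucleotide in this map. A triphosphate is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. If it is nucleotide-sized, I will fit GMPPCP, looking for a stacked base and phosphates near basic residues or magnesium. Then I will compare other additives, refining against one half-map and checking against the other.

If the fit holds, my legend will read, "The density is consistent with GMPPCP, probably retained from assembly at 0.5 mM." That remains tentative until we omit or replace the analog.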